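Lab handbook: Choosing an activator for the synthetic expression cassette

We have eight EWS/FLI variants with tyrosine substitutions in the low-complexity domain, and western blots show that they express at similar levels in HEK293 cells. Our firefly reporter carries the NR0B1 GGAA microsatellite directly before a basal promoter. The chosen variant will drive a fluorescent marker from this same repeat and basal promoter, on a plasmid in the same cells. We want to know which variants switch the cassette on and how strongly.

Use the existing isolated-repeat reporter and rank the variants on it as usual.

This reporter can mislead when it is used to judge a mutant's activity at natural genes. A mutant can look nearly dead on the repeat alone, match wild type on the native promoter, and retain partial endogenous activity. That question calls for both reporters. Here, however, the final cassette contains the same repeat and basal promoter as the test plasmid. We only need to know whether that repeat suffices, so a native-promoter construct would not change our choice.

1. Transfect each variant with the firefly reporter and a Renilla plasmid in replicate wells. Renilla corrects for differences in transfection.

2. Include wild type, empty expression vector and an EWS-domain deletion on each plate. These give the reference activity, the baseline and the signal expected without the activation domain.

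3. Run the same set on the basal promoter without the repeat. Induction can be credited to the repeat only if removing it lowers the response.

4. Confirm that protein levels remain comparable in these transfections, because a scarce protein can pass for a weak activator.

5. Calculate fold induction, F, as firefly/Renilla divided by the same ratio with empty vector on that reporter. This puts the baseline at one.

6. Calculate relative activity as (F_variant − 1)/(F_wild-type − 1). Subtracting the baseline makes no induction equal to zero and wild-type induction equal to one.

7. Set the inactive range from replicate variation in the deletion control, so that noise is not ranked as activity. Choose a variant above that range with the strength the cassette needs.

Record each negative as "does not activate the isolated repeat." That is what was measured, and it is sufficient reason to reject a variant for this cassette.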